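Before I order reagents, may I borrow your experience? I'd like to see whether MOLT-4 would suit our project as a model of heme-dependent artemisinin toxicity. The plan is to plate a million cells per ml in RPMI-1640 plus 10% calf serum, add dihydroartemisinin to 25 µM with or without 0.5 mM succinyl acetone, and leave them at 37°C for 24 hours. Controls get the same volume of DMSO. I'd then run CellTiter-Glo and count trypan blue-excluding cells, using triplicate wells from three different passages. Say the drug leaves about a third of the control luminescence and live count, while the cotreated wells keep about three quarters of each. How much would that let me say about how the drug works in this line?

Let's imagine we called this heme-dependent toxicity and were wrong, despite healthy DMSO wells. What could they have missed? Cells need heme for respiration, so succinyl acetone might change ATP per cell. But an ATP artefact wouldn't also raise the live count from a third to three quarters. Existing hemoproteins also turn over gradually, and these cells can lean on glycolysis, so we'd expect a modest effect over 24 hours. Any direct toxicity would tend to hide rescue.

Could succinyl acetone protect simply by slowing growth? At this density we'd expect at most roughly one doubling, so complete arrest would leave about half the control count. Our cotreated wells exceed that, making arrest alone a poor explanation. Wells with succinyl acetone alone would let us put a number on any smaller contribution.

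So we could reasonably say that much of dihydroartemisinin's effect in MOLT-4 depends on ongoing heme synthesis, with roughly 60% of the deficit rescued, and that the line suits the project. That fits heme activating the endoperoxide, although it doesn't directly demonstrate that chemistry, identify the targets or separate killing from growth inhibition. The remaining toxicity needn't be heme-independent, because blocking synthesis leaves existing heme behind.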